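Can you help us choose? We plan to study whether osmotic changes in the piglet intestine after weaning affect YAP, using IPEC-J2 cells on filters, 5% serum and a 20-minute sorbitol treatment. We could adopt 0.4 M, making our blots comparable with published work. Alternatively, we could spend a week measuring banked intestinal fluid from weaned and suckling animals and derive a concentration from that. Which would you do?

The published concentration was chosen to provoke cells, with no reference to your animals. Borrowing it assumes that intensity affects only the size of a response. When competing signals switch on at different levels, it can determine the direction too.

If weaning causes a modest shift, 0.4 M could make it look inhibitory when it actually activates YAP. Mouse colon regenerating after chemical colitis gains the equivalent of only 0.1 M sorbitol. In human lines, that amount can lower YAP phosphorylation through OXSR1 and boost target transcripts, whereas 0.2 M and above raises phosphorylation. Experience varies among labs, and I can only suspect that pig cells behave similarly.

Spend the week. Put fluid from several stages through an osmometer and subtract the age-matched suckling values. The difference in mOsm/kg is approximately the sorbitol to add in mM. Test that dose alongside 0, 0.05, 0.1, 0.2 and 0.4 M at equal density, reading phosphorylated over total YAP, plus CTGF expression. Keep the tissue-derived dose as your model even if its effect is faint.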